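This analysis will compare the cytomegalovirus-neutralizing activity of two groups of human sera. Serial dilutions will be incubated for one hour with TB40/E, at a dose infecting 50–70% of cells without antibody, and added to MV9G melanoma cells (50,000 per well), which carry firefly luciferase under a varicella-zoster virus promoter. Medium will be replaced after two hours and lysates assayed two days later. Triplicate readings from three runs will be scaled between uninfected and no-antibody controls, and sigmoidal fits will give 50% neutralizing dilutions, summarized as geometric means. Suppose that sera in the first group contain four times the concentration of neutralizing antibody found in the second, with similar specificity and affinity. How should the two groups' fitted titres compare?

The first group's geometric mean titre should be about four times that of the second, with its curves shifted by two twofold dilution steps and otherwise similar in shape. For example, a titre of 1:200 in the second group would correspond to about 1:800 in the first.

With similar specificity and affinity, neutralization depends on the antibody concentration in the well, and the first group's sera reach any given concentration at a fourfold greater dilution. Luciferase from a varicella-zoster promoter need not be strictly proportional to the fraction of infected cells, particularly when some cells receive several virions. However, both groups share the same cells, inoculum and scaling, so equal neutralizing activity gives equal light. Any nonlinearity shifts both groups' midpoints by the same factor and cancels in their ratio.

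We will therefore compare log titres, treating each serum as one observation, and report the ratio of geometric means with its confidence interval. A ratio near four will be read as fourfold greater neutralizing activity in the first group.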